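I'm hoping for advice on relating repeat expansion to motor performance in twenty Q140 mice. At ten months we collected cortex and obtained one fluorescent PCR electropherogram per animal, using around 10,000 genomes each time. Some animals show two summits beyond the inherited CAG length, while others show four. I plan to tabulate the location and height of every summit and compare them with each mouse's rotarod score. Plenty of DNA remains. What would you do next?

Find out which summits recur before correlating anything. One cortex sample could give two today and four tomorrow, possibly because only a small fraction of its long templates are copied. This is sparsely documented, so check it directly by amplifying all twenty samples independently, initially three to five times each, with a capillary run per reaction. For each summit, record how often it appears and the mean and standard deviation of its location and height. Carry forward the reproducible ones. If those are scarce, use each mouse's averaged profile and expanded fraction.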